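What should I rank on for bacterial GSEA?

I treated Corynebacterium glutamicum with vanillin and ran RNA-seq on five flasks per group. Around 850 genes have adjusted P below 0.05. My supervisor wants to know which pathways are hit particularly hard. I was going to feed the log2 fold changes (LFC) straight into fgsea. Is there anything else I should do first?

Best answer: Account for transcriptional plasticity (TP), meaning how widely each gene varies across conditions in general. A fourfold change can be routine for a stress gene and extraordinary for an essential enzyme. LFC ranking promotes the habitual responders, and neither shrinkage nor Wald statistics model that range.

1. Download C. glutamicum counts covering many different conditions, ideally several hundred samples. Everything else depends on this diversity.
2. Discard genes under 150 bp, normalize by trimmed mean of M-values, and convert to reads per kilobase per million (RPKM).
3. Exclude genes unexpressed in more than 1% of samples or in the bottom 1% for Shannon diversity across samples. Exclude samples with more than 5% of genes unexpressed.
4. Compute each gene's mean and SD of log2(RPKM + 1). Fit SD on mean with LOESS (span 0.7, degree 1). TP equals the residual plus the average fitted SD.
5. Take your genes with adjusted P < 0.05 and a TP value, and split them by direction. Within each group, fit log10|LFC| on log10(TP) with LOESS (span 0.5, degree 1).
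6. Calculate sign(LFC) × (10^e + 10^m), using the gene's residual e and its group's mean fitted value m.
7. Sort from highest to lowest and run fgsea. Repeat with those same genes' raw LFC, and call pathways gained, lost or consistent at adjusted P < 0.1.
8. Check the Spearman correlation of TP with magnitude. It should start positive and finish near zero. Revisit the span if a trend survives. Scores within regulons should also become more alike.

Expect most hits to persist, with gains tending toward low TP and losses toward high TP. A lost pathway may still respond, just no more than its plasticity predicts.

Pathway-level evidence is thin, and an advantage over Wald ranking is untested, so present both and test new hits independently. Skip the adjustment if you lack a diverse compendium, have too few significant genes for a stable curve, see no relationship with TP, or care about absolute change.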